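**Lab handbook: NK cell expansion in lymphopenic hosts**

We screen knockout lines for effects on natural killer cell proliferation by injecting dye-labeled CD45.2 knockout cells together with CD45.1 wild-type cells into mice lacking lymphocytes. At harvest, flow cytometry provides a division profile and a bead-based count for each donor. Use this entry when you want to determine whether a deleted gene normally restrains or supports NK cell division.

1. **Add a parallel group receiving wild-type littermate cells plus the CD45.1 reference.** Co-injected cells draw on the same supply of cytokines such as IL-15. A knockout that takes more could slow its partner, making a simple within-mouse comparison overstate its own gain.

2. **Match the groups.** Use one reference preparation and the same allotype arrangement, ratio, dose and harvest time. Split recipients about evenly, because the decisive comparisons run between animals and are noisier than paired ones.

3. **Record each donor's highly divided fraction and absolute number.** Shares of the donor pool sum to 100%, so they cannot show which side moved.

4. **Plot all four populations.** Label the means M for knockout, Rm for its partner, W for littermate and Rw for its partner. A displaced reference then becomes visible.

5. **Estimate M − W and Rm − Rw.** This is the essential step, because it separates the knockout's change under competition from its neighbors' change. Give confidence intervals, treating mice as replicates and experiments as blocks.

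6. **Estimate (M − Rm) − (W − Rw) with its interval.** This corrected gap suffices for relative fitness. However, it equals the first contrast minus the second, so it could consist mostly of a reference loss.

7. **Check the baseline.** W and Rw should be similar, and any reference shift should recur across experiments. Call the reference stable only if the interval for Rm − Rw excludes a meaningful share of the gap. The evidence behind this precaution comes from one receptor in mouse B cells, so measure the shift in NK cells yourself.

8. **Test the interpretation.** Raise the knockout fraction to see whether the shift grows. Transfer each genotype alone to see whether the phenotype requires wild-type competitors.

9. **Limit claims from runs lacking control mixes.** Report only a difference relative to competing wild-type cells, because those runs cannot establish intrinsic enhancement or impairment.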